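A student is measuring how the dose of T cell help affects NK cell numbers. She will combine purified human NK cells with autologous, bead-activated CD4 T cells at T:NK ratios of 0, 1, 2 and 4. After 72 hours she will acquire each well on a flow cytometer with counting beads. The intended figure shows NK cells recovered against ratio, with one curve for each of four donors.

Mark the NK cells with CFSE before they meet any T cells, at every ratio including zero. The reason follows from how the counts arise.

Suppose a well holds N NK cells. Contact deposits T cell CD3 on a fraction p, often with faint CD4 staining. A CD3-negative gate then reports S = N(1 − p). Without T cells, p is essentially zero, but in mixed wells it can exceed a third. A true 1.5-fold gain with p = 1/3 would look flat. Because p may vary by donor and ratio, no fixed correction works.

The dye lets her measure N directly. She should dissociate pairs with EDTA and pipetting, gate live singlets, and select labelled cells, allowing for division and confirming CD56 with NKp46 or CD16. Finally, she should exclude only events whose CD3 or CD4 matches the well's own T cells. She then plots N and reports p = 1 − S/N.

Evidence on the size of p is sparse, so her own values should decide how much it matters.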